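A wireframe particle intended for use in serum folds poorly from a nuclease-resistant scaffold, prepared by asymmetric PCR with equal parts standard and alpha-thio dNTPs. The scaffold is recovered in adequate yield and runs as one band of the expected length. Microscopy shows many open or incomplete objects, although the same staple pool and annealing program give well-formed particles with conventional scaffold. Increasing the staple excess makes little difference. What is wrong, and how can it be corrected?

The scaffold is most likely too heavily substituted, and should be remade with about 20% alpha-thio dNTPs. Folding fails well before synthesis does, so a 50% mixture gives a strand that looks normal on a gel but folds poorly, and extra staples do not rescue it. The likely reason, though unproven, is that phosphorothioate linkages weaken base pairing until short staple domains no longer hold the edges and vertices closed.

Use 160 µM standard and 40 µM alpha-thio dNTP for each of the four nucleotides. The best fraction may vary with the design, so make 0, 10 and 15% versions too, keeping the total of each nucleotide constant. Fold these side by side and compare them by native gel and microscopy. Recovery as the fraction falls would confirm the cause.

Meanwhile, you can try the existing batch with a slower ramp from about 60 to 20 degrees and 12 to 20 mM magnesium, since its folding transition is probably lower. Check that any rescued particles survive at 37 degrees in physiological salt.

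If even the unmodified PCR control folds badly, suspect the preparation, such as gel extraction carryover or UV damage. Repurify it and excise bands under blue light.

Test the well-folded versions in serum and choose by survival. Dropping to 15 to 20% should improve it, because misfolded particles degrade readily, while 10% tends to protect very little. Protection is only partial, and the staples remain exposed. If no fraction both folds and lasts, lengthen the shortest binding domains, or use conventional scaffold with an oligolysine-PEG coating.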